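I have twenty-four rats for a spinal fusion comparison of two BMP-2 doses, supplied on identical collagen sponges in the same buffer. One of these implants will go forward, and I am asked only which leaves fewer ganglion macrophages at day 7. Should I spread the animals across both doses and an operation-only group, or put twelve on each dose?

Both arms contain a resorbable material, and anything active that two groups share drops out of their comparison. That misleads when the shared response is then credited to something else. Buffer-soaked collagen can bring macrophages into ganglia and nerves that it probably doesn't touch, and raised ATF-3 can't pin them on the operation, which alone induces that injury marker as strongly with fewer macrophages.

But am I assigning causes? I am only ranking two finished implants. The sponge may well add to both counts, yet it comes with whichever we choose. Subtracting one operation-only mean from both would leave their difference exactly as it was, and cost me a third of my animals.

I'll randomise twelve to each dose, count ED1-positive cells per area, and compare the groups directly.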